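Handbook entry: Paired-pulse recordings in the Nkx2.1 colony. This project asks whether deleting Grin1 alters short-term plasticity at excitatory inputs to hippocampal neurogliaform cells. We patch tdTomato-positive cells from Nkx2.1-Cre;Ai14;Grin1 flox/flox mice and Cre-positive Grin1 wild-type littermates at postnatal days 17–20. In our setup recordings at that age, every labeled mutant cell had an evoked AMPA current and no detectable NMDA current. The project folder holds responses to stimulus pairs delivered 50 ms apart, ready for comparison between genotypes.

These data come from cells in which Cre has two separate jobs, activating the reporter and disabling both Grin1 copies. With some drivers, label and loss disagree. Htr3A-Cre leaves roughly half of labeled neurogliaform cells with control-range NMDA/AMPA ratios, so each must be classified by its currents. Our driver is Nkx2.1-Cre, and the setup recordings already show uniform loss at the relevant age. Use the ordinary genotype comparison.

1. Include every labeled neurogliaform cell that passes recording quality checks, because fluorescence is a sound guide to receptor loss in this cross.
2. Divide each cell's mean second response by its mean first response. Averaging sweeps first keeps unusually small first responses from inflating the result.
3. Keep the mutant cells in one group, since there is no spared population to dilute the effect.
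4. Compare genotypes with mouse as a random effect, because cells from one animal are not independent.
5. Report the difference and its confidence interval alongside the setup traces, so readers can see why grouping by genotype was justified.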